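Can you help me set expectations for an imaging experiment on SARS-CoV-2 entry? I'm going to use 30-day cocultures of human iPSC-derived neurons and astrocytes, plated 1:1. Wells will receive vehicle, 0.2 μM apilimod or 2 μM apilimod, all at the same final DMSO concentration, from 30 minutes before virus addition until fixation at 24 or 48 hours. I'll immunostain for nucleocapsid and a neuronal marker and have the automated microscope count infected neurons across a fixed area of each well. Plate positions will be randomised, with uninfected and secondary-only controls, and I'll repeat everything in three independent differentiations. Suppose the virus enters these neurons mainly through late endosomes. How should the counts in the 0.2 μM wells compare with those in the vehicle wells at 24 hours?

We can start with what apilimod does. It inhibits PIKfyve, disrupting the late endosomal trafficking that delivers virus to the place where cathepsins activate spike for fusion. It works in cells at roughly tens of nanomolar, so 0.2 μM should be ample. It enters cells quickly and stays present throughout, making a 30-minute head start reasonable. Virus stalled in endosomes should not generate the bright, cell-filling nucleocapsid staining that we count as infection.

Could we get fewer infected neurons simply because the drug kills them? We are counting per area, so cell loss would lower the number, and PIKfyve inhibition does cause vacuoles. But swollen endosomes do not by themselves mean dying cells. To mimic a fall of, say, 80%, we would need to lose about that share of neurons, or leave them too sick to make viral protein, within a day. That is unlikely at 0.2 μM, and toxicity is more of a consideration at 2 μM for 48 hours. Our neuronal stain already lets us check cell numbers and neurite integrity in the same images.

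We should also consider how many positives the vehicle wells will give. These neurons generally express little ACE2, so infection may be sparse. With only a handful of positives per well, we could see a large drop but would estimate its size poorly. Scanning a generous area helps, and the uninfected wells tell us the false-positive floor. This affects precision without changing the expected direction.

If entry is mainly through late endosomes, we should expect the 0.2 μM wells to contain far fewer nucleocapsid-positive neurons than vehicle wells at 24 hours, plausibly close to background, with total neuron numbers largely preserved. The 2 μM wells may look little different because the lower dose could already give a nearly maximal block.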